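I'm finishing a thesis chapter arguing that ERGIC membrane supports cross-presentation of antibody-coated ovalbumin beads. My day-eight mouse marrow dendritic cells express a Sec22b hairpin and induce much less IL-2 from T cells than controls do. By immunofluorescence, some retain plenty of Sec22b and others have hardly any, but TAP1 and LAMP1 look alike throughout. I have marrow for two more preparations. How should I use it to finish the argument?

Patchy knockdown gives you a dose series on every coverslip, so you can see what else disappears along with Sec22b. The compartment to examine is the IRAP/syntaxin 6 storage endosome. It can be almost absent from cells with ordinary TAP1 and LAMP1, and removing IRAP suffices to speed phagosome maturation and blunt cross-presentation.

Spend the first preparation on imaging. Label both markers with Sec22b, adding GM130 for the Golgi. Acquire at least ten unsaturated optical sections, treating controls identically, and plot per-cell mean intensities against Sec22b. Check for syntaxin 6 redistribution by comparing area-normalized signal outside and inside the Golgi on summed stacks. If neither marker drops, your interpretation is stronger.

Should both drop, use the second preparation for phagosomes. After a 20-minute bead pulse and a zero- or 40-minute chase, isolate them and measure Rab7, LAMP1 and surviving ovalbumin by cytometry, with calnexin reporting ER delivery. Include an shRNA-resistant rescue, because an off-target effect has not been excluded. In the chapter, describe IRAP loss as a possible contributor of unknown size.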